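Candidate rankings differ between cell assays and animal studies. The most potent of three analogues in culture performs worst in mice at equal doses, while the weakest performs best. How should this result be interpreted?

The likeliest explanation is that equal doses gave unequal free drug concentrations at the target. Changes that improve potency often add lipophilicity, which can reduce solubility and speed clearance. The possibilities, in order, are:

- Exposure differs. The potent analogue may be poorly absorbed, rapidly cleared or excluded from the tissue, calling for a different formulation, route or schedule.
- The culture ranking is misleading. Low serum can flatter highly bound compounds, so retest with more serum or physiological albumin.
- The weakest analogue has an extra advantage, such as an active metabolite or second target. Pursue this if exposure cannot explain the result.

First confirm that the differences between animal groups exceed the experimental scatter. Then give each compound at the study dose and measure plasma levels at about six times over 24 hours, with three mice per point and target tissue where possible. Measure binding in plasma and culture medium, and compare how far and how long unbound concentrations exceed each unbound IC50.

If that ranking matches efficacy, pharmacokinetics explains the reversal, and dosing to matched coverage should confirm it. If it does not, measure target engagement in the tissue. Strong engagement without benefit suggests that the cell assay is missing what drives the disease.

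Meanwhile, treat the best performer in mice as the provisional lead, provided it is well tolerated.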